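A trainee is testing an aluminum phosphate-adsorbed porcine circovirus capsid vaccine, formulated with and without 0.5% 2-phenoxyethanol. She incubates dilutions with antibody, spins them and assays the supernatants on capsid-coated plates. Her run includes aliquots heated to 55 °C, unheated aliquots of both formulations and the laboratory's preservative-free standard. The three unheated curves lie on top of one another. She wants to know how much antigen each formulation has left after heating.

**1. When would a single standard give misleading results in this kind of assay?**

It can mislead when a soluble additive passes onto the plate and reshapes the response. Thimerosal can do this, reducing maximum optical density and shifting the slope, apparently by acting on the coating antigen or antibody. The lost signal may then be counted as antigen. Such samples need an unstressed reference containing the same additive.

**2. Does the trainee face that difficulty?**

She does not. Her unheated curves coincide, showing that the preservative changes neither the plateaus, the slope nor the midpoint under her conditions. This is consistent with the usual behavior of 2-phenoxyethanol at this concentration. The laboratory standard can serve both formulations.

**3. How should she obtain her answer?**

She should fit the standard to a four-parameter logistic and use its plateaus and slope for all heated samples. Each then yields a midpoint concentration, EC50, and the percentage left is 100 × standard EC50/sample EC50. After the routine checks of fit and replicate agreement, she can compare the formulations within that run.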